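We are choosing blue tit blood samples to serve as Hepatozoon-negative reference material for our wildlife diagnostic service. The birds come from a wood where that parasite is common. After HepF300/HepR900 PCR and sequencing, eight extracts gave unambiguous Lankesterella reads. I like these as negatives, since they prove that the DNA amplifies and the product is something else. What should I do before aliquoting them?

Test them for Hepatozoon by another route first, because their status is still open. That primer pair tends to amplify eimeriorinids, including Lankesterella, at the expense of its intended target. A bird carrying both can yield a flawless Lankesterella sequence, so your negative panel could contain positives.

1. Mark all eight tubes as containing Lankesterella, with Hepatozoon unresolved.

2. Run a hemogregarine-specific PCR, such as HEMO, alongside a known avian Hepatozoon positive. A calibrated melt-curve qPCR is also suitable and is better at finding light infections. Sequence any new product or extra peak.

3. Reject any bird with a verified positive or with gamonts on a smear. A blank smear cannot qualify a sample, since sparse parasites are easily overlooked.

4. Aliquot only extracts that are negative in the independent molecular assay, and label them "Hepatozoon not detected."

Support for this bias is slim and comes from reptiles. To see whether it affects your lineages, spike a Lankesterella extract with several amounts of Hepatozoon DNA and repeat your original PCR and sequencing.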